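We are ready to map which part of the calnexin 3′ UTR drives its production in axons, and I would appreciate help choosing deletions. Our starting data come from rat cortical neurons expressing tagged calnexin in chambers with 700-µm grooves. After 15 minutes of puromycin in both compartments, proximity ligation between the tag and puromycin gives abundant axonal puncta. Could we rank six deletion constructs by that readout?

Fix the readout before choosing deletions. Somatic labelling alone can produce axonal puncta over that distance within 15 minutes, so your ranking could partly reflect somatic synthesis and export.

Starting with the full-length construct, give puromycin only to axons and confirm that cell bodies stay virtually blank. In sister chambers, label only cell bodies and measure axonal crossover, whose size cannot be assumed. Keep treated sides at lower volume, match pulses and fix immediately. If axon-only signal exceeds that in inhibitor-pretreated axons, rank your deletions using axon-only labelling, without subtracting the crossover.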